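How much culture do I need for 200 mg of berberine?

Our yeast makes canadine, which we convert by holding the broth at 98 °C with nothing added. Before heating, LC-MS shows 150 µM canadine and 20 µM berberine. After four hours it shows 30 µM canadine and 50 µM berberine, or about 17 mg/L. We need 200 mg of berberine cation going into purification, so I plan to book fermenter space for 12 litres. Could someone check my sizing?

Hold off on booking, because your four-hour titer is probably well below what this broth can give. Canadine must lose four electrons to become berberine, but its signal disappears at the first step. Partly oxidized material probably builds up and converts slowly, so heating for about 36 hours can give roughly four times as much new product.

Find the final titer first.

1. Call your unheated canadine and berberine concentrations S0 and P0. Heat replicate capped aliquots with equal air headspace at 98 °C, and measure substrate S and product P at 0, 4, 12, 24, 36 and 48 hours.

2. Calibrate berberine up to S0 + P0, which is 170 µM or about 57 mg/L. In mass units, use 0.99 × S0 + P0.

3. In molar units, calculate consumption as 1 − S/S0, net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). You currently have 80%, 20% and 90 µM. Regard that 90 µM as potential berberine.

4. Check whether later berberine gains exceed canadine losses over the same interval. That would indicate a reservoir of intermediates, and you can also look for dihydro species at m/z 338.

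5. Stop when samples many hours apart show no rise beyond replicate error. Only then count the remaining deficit as loss.

6. Divide 200 mg by the plateau titer in mg/L to get your volume.

Net yields vary among labs and broths from about a third to about 80%, for untested reasons. For you, that would mean about 24 to 47 mg/L including the starting berberine, or roughly 8.5 litres down to just over 4. That spread is why you need your own measurement. Thirty-six hours is not a proven optimum, so repeat the time course in the vessel you will use for the full batch.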